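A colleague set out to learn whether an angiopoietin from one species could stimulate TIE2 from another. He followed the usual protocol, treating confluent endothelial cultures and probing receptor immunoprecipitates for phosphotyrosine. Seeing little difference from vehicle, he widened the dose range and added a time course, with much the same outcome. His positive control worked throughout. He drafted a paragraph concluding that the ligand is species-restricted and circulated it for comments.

Angiopoietins activate TIE2 in confluent endothelium at the junctions between cells, and a weak one can leave most of the receptor untouched. A blot reports the average. When a share f of the resting signal increases k-fold, the band grows by a factor of only 1 + f(k − 1), so quadrupling a tenth of it gives 1.3-fold. His added doses and times all suffer this dilution, and his control demonstrates sensitivity only to strong stimulation. The conclusion is premature until he does the following.

1. He should treat confluent, TIE2-expressing cells on coverslips for one hour, with a titration starting at a few hundred ng/mL. The controls are vehicle, angiopoietin-1 and angiopoietin-2, the last of which draws receptor in while barely activating it.
2. He should fix them, co-stain nuclei, total TIE2 and phospho-TIE2 (Tyr992), and acquire every image at the same nonsaturating settings.
3. Ideally blinded, and never viewing the phospho channel, he should mark several hundred contacts between randomly picked cells in each condition.
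4. Within each contact, he should subtract background from both channels and divide phospho by total. This step matters most, because it isolates the responding pool and corrects for receptor buildup.
5. He should complete at least three independent experiments, use those as his replicates, and estimate his detection limit from variation in vehicle.

A ratio repeatedly above vehicle, beside a flat parallel blot, would change his paragraph to "weak, junction-localized agonism." Negative images with sound controls would justify "inactive under the conditions tested."

Knockdown or soluble TIE2 should be used to verify the staining, and TIE2-dependent widening of spheroid lumens in fibrin would add functional support. Mostly monomers and dimers on a nonreducing gel would suggest why the blot was weak. Since the approach rests on a handful of ligands in TIE2-overexpressing umbilical vein cells and has no established threshold, he should state his cell system, lot and dose.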